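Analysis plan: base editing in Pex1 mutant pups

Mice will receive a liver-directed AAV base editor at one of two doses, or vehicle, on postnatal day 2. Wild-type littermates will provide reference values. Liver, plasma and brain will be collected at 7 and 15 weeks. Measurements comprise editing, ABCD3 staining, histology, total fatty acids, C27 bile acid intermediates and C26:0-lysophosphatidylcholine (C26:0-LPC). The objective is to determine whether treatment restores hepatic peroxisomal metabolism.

C26:0-LPC will be excluded from the efficacy criteria. Its sources and turnover differ from those of the total C26:0 released by hydrolysis, so requiring both to fall could reject a working treatment.

The week 15 predictions are as follows.

| Pool | Source | Prediction |
|---|---|---|
| C26:0-LPC | Phospholipid turnover, possibly also outside liver | Unchanged in liver and plasma |
| Total C26:0 | Mostly synthesis throughout the body | Nearly normal in liver, mildly lower in plasma, unchanged in brain |
| Phytanic and pristanic acids | Diet | Normal in liver and plasma |
| C27 intermediates | Liver | Normal in liver |

Hepatic values for the last three rows will determine efficacy. All assays will use the same animals. Wherever age-matched controls separate, we will report (vehicle − treated) / (vehicle − wild type) with a bootstrap 95% confidence interval, comparing doses and ages to detect delayed responses.

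Persistent LPC will suggest inadequate correction only if editing, ABCD3, histology and responsive lipids are also poor. We will not call it permanent or harmless, because the evidence is limited to early months in one model.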